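A hasty reader takes high CD66b purity to mean that a blood cell preparation is nearly all granulocytes. In sepsis, however, some monocytic cells display this surface protein and are collected too. Their transcripts may be attributed to neutrophils unless staining for CD14 exposes the mixture.

Marrow transplantation offers a companion example. Recipient mice described as lacking innate lymphoid cells still have a few immature ones in their lungs. These satisfy common marker criteria and are scored as donor offspring unless origin is separately labeled. In each case, an unanticipated population passes the test and inherits the target's name.

**Worked case**

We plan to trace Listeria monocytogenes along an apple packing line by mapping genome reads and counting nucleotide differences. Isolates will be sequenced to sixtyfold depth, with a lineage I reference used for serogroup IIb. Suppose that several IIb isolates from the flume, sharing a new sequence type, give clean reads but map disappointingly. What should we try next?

The reference was chosen on the strength of one marker pattern, in a genotype never previously classified. Like the monocytic cells and host cells, these isolates may pass the test while belonging elsewhere. Trying more lineage I references could then waste time, and discarding the isolates could erase a contamination route.

Some lineage III strains carry ORF2819 and hence type as IIb, and packinghouses can hold this lineage in abundance. Poor mapping does not prove that explanation, so establish ancestry next. Assemble the reads, call core-genome alleles, and construct a neighbor-joining tree from allele differences, including representatives of all four lineages. If the isolates fall clearly within III, record that lineage, retain IIb only as a PCR pattern, and remap against a close lineage III genome.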